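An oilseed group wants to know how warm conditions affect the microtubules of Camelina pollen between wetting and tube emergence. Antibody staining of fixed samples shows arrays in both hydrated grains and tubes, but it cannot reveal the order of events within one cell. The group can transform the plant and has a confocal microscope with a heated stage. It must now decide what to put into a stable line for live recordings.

Start with what a pixel records. Let F be fluorescence from label on a microtubule and B be background from free label. A filament gives F + B and its surroundings give B, so contrast is F/B. Raising both together adds brightness without improving contrast.

Tagged tubulin contributes to F only when it enters the polymer. In grains of Arabidopsis, a close relative, it stays largely diffuse, even for pollen isoforms under native promoters in their own mutants. Poor incorporation would lower F and a large soluble pool would raise B, although neither explanation is established. EB1 fusions also fail there.

A label that binds along existing microtubules needs no incorporation. The MAP4 microtubule-binding domain (MBD) does this, and it reveals arrays in Arabidopsis grains and tubes. Too much can bundle them, which leads to these steps.

1. Verify the domain's source, because the pollen marker has been called Arabidopsis-derived while conventional MAP4 is mammalian.
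2. Build LAT52::mCherry-MBD in a binary vector, with the tag at the N-terminus, and transform wild type.
3. Select moderate expressers with filaments in both grains and tubes, and make them homozygous.
4. Compare both stages with anti-β-tubulin staining of wild-type pollen, discarding lines with extra bundling.
5. Confirm normal germination, tube growth and fertility. This cannot replace staining, since tubes can grow almost normally without microtubules.
6. Check that oryzalin removes the filaments, starting from the Arabidopsis conditions of 1.5 μM for about 15 minutes.
7. Begin filming dry grains in a humid dish, then add germination medium containing 0.5% agarose at each test temperature. Diffuse signal before wetting is expected.

The evidence comes mainly from Arabidopsis in vitro, and labs do not all agree. Treat MBD as the leading candidate for Camelina, and test it beside an N-terminally tagged tubulin, using the antibody images as the reference.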